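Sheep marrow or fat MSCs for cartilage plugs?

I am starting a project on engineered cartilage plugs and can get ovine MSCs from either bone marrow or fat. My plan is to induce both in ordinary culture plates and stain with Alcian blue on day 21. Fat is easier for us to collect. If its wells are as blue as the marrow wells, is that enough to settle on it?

Grow both in 3D and choose on the cartilage matrix they build there. Equally blue monolayers can come from MSCs of very different capacity, as they do with equine cord blood and cord matrix cells. That has not been established for sheep marrow and fat, so treat a colour match in your plates as unconfirmed evidence.

Alcian blue at pH 1 marks sulfated glycosaminoglycans. Cells make these internally, and tissues other than cartilage contain them, so a blue well does not by itself show that cartilage matrix has been laid down.

Here is the procedure, using the conditions for equine cells:

1. If you run the monolayers, look at induced and uninduced wells at 20× under phase contrast. Note whether the blue is inside cells or outside. Take both sources forward whatever you see, because location is unproven as a way to select lines.
2. Prepare type I/III collagen sponges measuring 5 × 2 mm. Pipette 500,000 cells in 20 µl onto each, and incubate for 1 hour at 37 °C.
3. Add incomplete chondrogenic medium supplemented with BMP-2 at 50 ng/ml and TGF-β1 at 10 ng/ml. For every line, also keep sponges in medium lacking both factors.
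4. Culture at 21% oxygen for 28 days.
5. Stain sections with safranin O and assess type II collagen protein. These show what has actually been built. Support them with Col2a1, Acan and Sox9 mRNA.
6. Assess type I collagen and stain with alizarin red, so that you can recognize fibrous or mineralized plugs.

Compare each source with its own controls and then with the other source. Make your plugs from whichever gives more safranin O-positive, type II collagen-rich matrix, letting ease of collection favour fat only when the sponges are comparable.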